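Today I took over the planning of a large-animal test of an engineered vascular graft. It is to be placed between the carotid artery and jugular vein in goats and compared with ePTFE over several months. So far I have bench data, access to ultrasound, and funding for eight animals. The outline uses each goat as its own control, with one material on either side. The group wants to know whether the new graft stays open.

Pairing appeals to me statistically, but what would be left to drain the head? Engineered and ePTFE grafts both tend to narrow the vein near the anastomosis. With two grafts, no healthy jugular remains, and a goat can be lost to brain edema in roughly four weeks.

My main decision is thus to graft only one side. The other stays untouched, or gets a sham operation if we need a surgical control. I will randomly allocate four goats to each material, two on the left and two on the right. That establishes feasibility only, and I must request more animals if we want to rank patency. Nor will it stop stenosis on the operated side.

Should two grafts prove unavoidable, I will settle neurological stopping criteria with our veterinarian and watch a few animals beyond the fourth week before continuing. To finish with n goats, I enroll n/(1 − p), starting with one third for the loss fraction p and updating it as we go. Finishing with eight would take twelve.

Every week I will image both jugulars along with the grafts. If both veins are narrowing, my first concern is the brain. That calls for prompt veterinary assessment and closer checks, however good the flow or the animal looks. A swollen head, dullness, head pressing, unsteady gait, blindness or seizures means emergency care.

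When a graft fails, I will examine sections of its venous junction and outflow for neointimal hyperplasia before recording thrombosis. When a goat dies early, I will examine its brain. I will also recompute patency with every implanted graft, because survivors are a favorable selection.

Results elsewhere are inconsistent, and neither the frequency of this hazard nor the benefit of my precautions is established. Our own vein measurements and necropsies must show whether it holds here.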